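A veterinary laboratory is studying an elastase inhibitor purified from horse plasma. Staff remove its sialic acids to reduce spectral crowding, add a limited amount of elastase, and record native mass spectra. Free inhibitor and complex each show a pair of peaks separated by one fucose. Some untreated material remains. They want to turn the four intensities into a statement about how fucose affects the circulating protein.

Each intensity reflects abundance multiplied by instrument response. Taking R = complex/free cancels a glycoform's starting abundance, and F = R(monofucosylated)/R(non-fucosylated) approximately cancels response differences.

Nothing cancels the digestion, so F describes only the trimmed molecule. In human antitrypsin M1V, desialylation brings F to about one although core fucose remains, apparently because it acts through sialylated tips.

The horse protein may differ. Measure F on untreated and digested aliquots at equal substoichiometric doses, with three independent repeats. If untreated peaks cannot be resolved, restrict your conclusion to desialylated protein.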